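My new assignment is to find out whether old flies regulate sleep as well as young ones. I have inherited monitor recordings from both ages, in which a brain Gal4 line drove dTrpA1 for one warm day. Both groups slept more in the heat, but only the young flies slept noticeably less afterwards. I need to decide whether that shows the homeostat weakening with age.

These traces arise from every cell the driver labels, so brain neurons could produce the gain and ventral nerve cord neurons the loss. My age difference might therefore lie in the cord. I will repeat both ages with and without tsh-Gal80, confirming by imaging that it removes cord expression and spares the target. For each phase, I will subtract control changes from experimental changes from baseline and test Gal80's effect. If young flies keep comparable induction but lose the decrease, I cannot call it homeostasis. This split is sparsely documented, so I must test it.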